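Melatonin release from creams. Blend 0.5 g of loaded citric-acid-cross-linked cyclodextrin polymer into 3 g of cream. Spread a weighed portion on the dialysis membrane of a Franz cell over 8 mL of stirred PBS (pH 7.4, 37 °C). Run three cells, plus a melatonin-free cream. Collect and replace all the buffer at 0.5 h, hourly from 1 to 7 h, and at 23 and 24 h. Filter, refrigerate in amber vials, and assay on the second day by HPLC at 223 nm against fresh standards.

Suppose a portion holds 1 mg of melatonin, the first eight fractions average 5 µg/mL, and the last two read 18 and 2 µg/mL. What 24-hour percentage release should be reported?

Let's start with the mass. We replace all 8 mL each time, so the fractions simply add. The first eight give 8 × 5 × 8 = 320 µg, and the last two give 144 and 16 µg, totalling 480 µg.

What does the detector see? Many things absorb at 223 nm, including cream preservatives, so we could get signal with no melatonin released. But an interferent must cross the membrane and co-elute, and the melatonin-free cream tests that. Cyclodextrin polymer should mostly stay behind the membrane. With a clean blank at melatonin's retention time, we can trust the peak.

Could melatonin disappear before we measure it? Fresh standards wouldn't correct for that. However, melatonin is fairly stable in neutral buffer over a day or two, especially when cold and dark. Only the overnight fraction stays warm for long, and even a 10% loss there would cost about 1.6 percentage points. Degradation is unlikely to change our answer materially.

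We should also notice that release averages 9 µg/h overnight, then rises to 16 µg/h in fresh buffer. Explaining that by decay would require losing over 40% of the overnight fraction, which is implausible. Although we're far below saturation, accumulated melatonin can slow transfer from a cream that retains it well, and a little carryover could raise the last reading. Neither makes the collected mass wrong, but the result belongs to this sampling schedule.

We report 480 µg out of 1,000 µg, or 48% cumulative release at 24 hours, stating the buffer replacement times.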